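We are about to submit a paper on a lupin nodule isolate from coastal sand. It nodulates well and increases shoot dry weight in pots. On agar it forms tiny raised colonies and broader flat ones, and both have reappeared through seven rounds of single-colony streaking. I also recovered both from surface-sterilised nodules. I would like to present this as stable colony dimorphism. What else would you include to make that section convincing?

You first need to show that both forms belong to one organism. A symbiont with a tightly attached companion could produce everything you describe, even if the companion cannot nodulate.

The decisive job is to disperse a single colony and follow its offspring. Use buffer containing sodium deoxycholate and five minutes of vortexing at maximum speed. Experience with this is sparse, so find a dilute concentration that leaves both forms alive, checking against a no-detergent sample. Plate serial dilutions and allow a week or more for growth.

Replate several tiny and several flat colonies to see whether each yields only its own kind. Run BOX-PCR on three independent cultures of each line and of the parent, and identify the lines using 16S rRNA plus housekeeping genes. Inoculate lupins with each separately, include uninoculated pots, and examine what the nodules return. Save any line that makes none.

Should the lines prove stable and genetically different, report co-isolated strains and repeat the shoot weight experiment. Your dimorphism section becomes defensible if they match genetically and well-dispersed cells still generate both forms.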